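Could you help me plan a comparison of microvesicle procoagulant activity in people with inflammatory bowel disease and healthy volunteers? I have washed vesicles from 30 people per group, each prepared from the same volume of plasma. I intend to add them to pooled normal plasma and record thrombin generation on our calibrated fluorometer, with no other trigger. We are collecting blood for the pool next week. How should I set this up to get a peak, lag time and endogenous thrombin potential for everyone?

The most important step is to block tissue factor pathway inhibitor (TFPI) in the pool. Vesicles are a weak trigger, and TFPI damps them so much that many healthy samples will start late, repeat poorly and fail to finish within 90 minutes. An unfinished curve gives no endogenous thrombin potential (ETP), and its peak is overestimated because the alpha-2-macroglobulin correction is missing. Leaving out corn trypsin inhibitor and phospholipid is necessary, but it does not solve this.

1. Draw the pool into citrate tubes chosen for low contact activation, such as Sarstedt Monovette 0.106 M, and discard each donor's first tube. Add no corn trypsin inhibitor, since it suppresses the vesicles' contact-pathway signal.
2. Spin at 2,000 g for 15 minutes at room temperature, pool the plasma, spin again and freeze aliquots at −80°C.
3. On the day, incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Start at 100 µg/mL and titrate against weak samples and blanks.
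4. In duplicate wells, combine 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Add no phospholipid, which would mask differences between samples. Use the same treated plasma for the calibrator wells.
5. Warm for 10 minutes, add calcium and fluorogenic substrate, and record for 90 minutes.

Before using patient material, confirm that antibody-treated blanks stay flat and that healthy vesicles give curves that return to baseline. The supporting evidence is limited, especially for tube choice, so test any other tube with those blanks first. Aim for duplicate coefficients of variation of roughly 6% for peak, 10% for lag time and 2% for ETP.

Compare the groups mainly by peak, which tends to separate them more than ETP does. Your results will describe isolated vesicles with a natural brake removed, so they cannot describe clotting in a patient's own plasma.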